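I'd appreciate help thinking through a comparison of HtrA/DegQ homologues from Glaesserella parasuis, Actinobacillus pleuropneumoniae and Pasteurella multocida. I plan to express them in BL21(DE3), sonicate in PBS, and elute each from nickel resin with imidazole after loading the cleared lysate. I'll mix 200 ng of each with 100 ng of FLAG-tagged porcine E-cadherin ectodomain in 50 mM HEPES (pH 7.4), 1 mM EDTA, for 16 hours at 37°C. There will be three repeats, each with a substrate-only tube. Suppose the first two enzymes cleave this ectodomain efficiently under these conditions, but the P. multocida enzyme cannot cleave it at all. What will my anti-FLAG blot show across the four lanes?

If this experiment misled you, the likeliest route would be apparent cleavage in the P. multocida lane while the substrate-only tube stayed intact. That tube never receives anything from E. coli, so it cannot reveal a host protease carried through the nickel column. EDTA also strips calcium from E-cadherin, making it easier to digest over 16 hours.

How much contamination is plausible? BL21(DE3) lacks OmpT and is deficient in Lon, EDTA suppresses metalloproteases, and ATP-dependent proteases have no fuel. Host DegP or DegQ could remain active, but they are untagged and should be scarce beside an overexpressed, affinity-purified protein. Even at a rough 5–10% total impurity, you would add only 10–20 ng of mixed host proteins, with proteases a small fraction of that. This might give faint nicking, but is unlikely to mimic efficient cleavage by 200 ng of enzyme. A catalytic serine-to-alanine preparation would identify the source if unexpected cleavage appeared.

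I would expect a strong full-length band in the substrate-only lane and a similar band in the P. multocida lane. The G. parasuis and A. pleuropneumoniae lanes should show a much weaker or absent full-length band, possibly with smaller FLAG-positive fragments. Only fragments retaining the tag will appear, so extensive digestion or cutting near the tag could leave those two lanes almost blank.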